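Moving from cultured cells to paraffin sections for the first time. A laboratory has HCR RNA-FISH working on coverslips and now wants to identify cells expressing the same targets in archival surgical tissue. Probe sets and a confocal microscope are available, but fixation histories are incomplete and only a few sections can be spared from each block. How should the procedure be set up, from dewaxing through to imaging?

Keep the existing HCR chemistry, add heat retrieval and a light digestion, and optimize on surplus tissue of similar type and age. Compare 15 and 30 minutes of retrieval, with and without protease, choosing the mildest treatment that gives plentiful spots and intact nuclei. Then screen one section per block with a moderately expressed control such as PPIB, since RNA preservation is the main unknown.

1. Cut fresh 5 µm sections onto charged slides and bake for an hour at 60°C.
2. Dewax in xylene three times for 5 minutes, wash twice in absolute ethanol, and rehydrate through graded ethanol to RNase-free water.
3. Retrieve in Tris-EDTA, pH 9, at 95°C, starting with 15 minutes. Citrate at pH 6 is gentler if sections lift.
4. Cool, rinse, and digest with 10 µg/mL proteinase K for 10 minutes at 37°C, then wash well. Reduce this if nuclei look ragged.
5. Prehybridize for 30 minutes, then hybridize with 16 nM probes overnight at 37°C in a humid chamber.
6. Wash four times for 15 minutes at 37°C, stepping from probe wash buffer into 5x SSCT, then equilibrate in amplification buffer for 30 minutes at room temperature.
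7. Heat hairpins separately to 95°C for 90 seconds and cool for 30 minutes in the dark. Amplify overnight at room temperature, starting with 6 nM each, since the standard 60 nM can add nonspecific signal that makes negative cells look positive. The best level may vary, so first compare 6, 20 and 60 nM on the surplus tissue, each with a no-probe control, and keep the lowest that preserves detection in known positive cells.
8. Wash in several changes of 5x SSCT over an hour, stain with DAPI, and mount in antifade.
9. Collect sequential z-stacks with a 40x or 63x oil objective, avoiding saturation.

Put the weakest target in far red, where autofluorescence is lowest, and record an unused channel to recognize red cells and pigment. Include a no-probe section in each run and, if a channel is free, multiplex PPIB with the targets to save tissue. A paraffin-embedded pellet of the cultured cells makes an excellent positive control.

Treat blocks with poor PPIB as uninterpretable. If PPIB is good but targets remain faint, add probe pairs or move to RNAscope.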